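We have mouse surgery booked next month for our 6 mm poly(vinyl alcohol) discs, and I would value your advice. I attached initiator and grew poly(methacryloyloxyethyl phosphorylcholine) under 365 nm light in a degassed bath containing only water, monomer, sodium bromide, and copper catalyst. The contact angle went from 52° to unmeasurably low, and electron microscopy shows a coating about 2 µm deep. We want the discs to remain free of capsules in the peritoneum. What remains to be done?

Plan on making a shorter brush before surgery. A layer that deep can roughen the discs and cause much heavier encapsulation than leaving them bare, however well it wets.

1. Profile coated and bare discs optically with the same settings. Reject the batch if coating has multiplied the RMS roughness.
2. Repeat your reaction on fresh discs with 500 mM monomer, adding 50 mM 2-hydroxyethyl 2-bromoisobutyrate. This free initiator is the essential change, because it limits how much monomer each chain receives.
3. Obtain conversion from the loss of vinyl NMR signal against an internal standard. Multiply that fraction by ten to estimate chain length, aiming near ten units.
4. Wash well, check for leftover copper, and confirm surface phosphorus. An angle still near 52° and no visible layer in cross-section are normal.
5. Require roughness no greater than bare, ideally around 1.5 µm.
6. Implant alongside uncoated discs and score capsule incidence, thickness, and collagen per area.

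Keep those controls, because roughness has not been isolated as the cause and intermediate thicknesses remain untested.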